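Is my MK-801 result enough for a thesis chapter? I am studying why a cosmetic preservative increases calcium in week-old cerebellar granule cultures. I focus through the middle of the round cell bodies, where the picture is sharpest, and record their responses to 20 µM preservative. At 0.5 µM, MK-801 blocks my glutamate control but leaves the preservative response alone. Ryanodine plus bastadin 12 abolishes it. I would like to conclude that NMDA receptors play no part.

Your focal plane runs through the middle of the somata, so it probably misses most of the processes lying on the glass. Those carry much of the NMDA receptor population, while the region you record is full of ryanodine-sensitive stores. Your glutamate control proves that the antagonist works, but preservative-driven entry elsewhere could still escape detection.

Refocus to include neurites. Before viewing responses, mark processes, cell bodies and everything cellular as three regions. Check each with NMDA, subtract background, and divide its fluorescence change by its baseline. Try concentrations around yours, including one about threefold higher, with each blocking treatment separately and together.

The dendritic location is likely but unproven, so also count ⁴⁵Ca taken up during ten minutes of exposure. Include dishes with blockers only, since MK-801 can roughly halve resting uptake and store blockers can increase it. The fraction blocked is 1 − (preservative with blocker − blocker alone)/(preservative − vehicle).

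If MK-801 suppresses the extra uptake, NMDA receptors contribute, perhaps indirectly. Without these measurements, limit your chapter's claim to store dependence of the somatic rise.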